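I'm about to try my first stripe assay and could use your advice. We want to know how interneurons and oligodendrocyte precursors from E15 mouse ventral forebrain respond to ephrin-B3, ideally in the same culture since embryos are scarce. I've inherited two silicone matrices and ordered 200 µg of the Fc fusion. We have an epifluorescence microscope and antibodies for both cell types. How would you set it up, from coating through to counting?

I would use one mixed culture on alternating ephrin-B3-Fc and Fc stripes, with Fc versus Fc controls. Your 200 µg is plenty, but practise first with fluorescent antibody alone, because leaking matrices are the usual problem.

- Cluster ephrin-B3-Fc at 10 µg/mL with fluorescent anti-Fc at about 2:1 by mass for 30 to 60 minutes. Run 50 µg/mL alongside, since a dose that repels one cell type may be too low to stop the other. Match the Fc controls to each dose in molarity and antibody concentration.
- Press a clean matrix onto dry poly-L-lysine-coated glass, fill the channels, and incubate for an hour at 37°C. Flush with PBS and lift it off.
- Backfill with Fc clustered with unlabelled antibody, rinse, and add laminin at 10 to 20 µg/mL for an hour or two. Keep the surface wet.
- Plate dissociated ganglionic eminences at about 50,000 cells/cm² in Neurobasal/B27 with 10 ng/mL PDGF-AA. Fix sister cultures at 4 and 48 hours to separate attachment from migration.
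- Stain both populations, choosing secondaries that will not recognise the clustering antibody. PDGFRα is better than Olig2 here, as Olig2 also labels neuronal progenitors.
- Count about 200 cells per type blind, comparing the fraction on stripes with stripe area, across three independent preparations. Keep the types separate, because pooling can hide opposite responses.

Oligodendrocyte precursors will be the minority at E15, so image extra fields. If cells clump or barely move, use small explants at the stripe ends instead.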